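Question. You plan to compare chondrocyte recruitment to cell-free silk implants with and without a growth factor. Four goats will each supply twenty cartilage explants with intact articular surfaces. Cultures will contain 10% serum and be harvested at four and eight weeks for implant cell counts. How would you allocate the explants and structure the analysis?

Model answer. The count may reflect the source's condition as well as attraction. Such an extra contribution favours one group systematically, however many replicates are used. Similarly, in single-cell analysis, poorly matched control genes can boost one signature until it labels related but distinct cell states alike.

Here the boost could come from surface erosion, which appears to release chondrocytes in bovine cultures. A protective factor could then seem to recruit worse than degrading controls. Evidence across laboratories is mixed, so this needs testing in goats.

From each animal, fix four explants fresh and assign four to each combination of treatment and time. Score erosion (0–3) and implant cells blind in every vertical section. Summarize each explant once, account for animal, and interpret both measures together. Compare counts unadjusted and, tentatively, at similar grades and times.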